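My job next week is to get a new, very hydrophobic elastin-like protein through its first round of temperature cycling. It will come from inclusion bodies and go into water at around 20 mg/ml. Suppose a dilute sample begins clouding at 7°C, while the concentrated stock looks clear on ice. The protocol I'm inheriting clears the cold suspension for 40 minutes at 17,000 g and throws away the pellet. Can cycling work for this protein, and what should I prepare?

I shouldn't write it off as insoluble. These transitions span a range, so most of the protein could stay in the cold supernatant. But concentrated solutions begin their transition at lower temperatures, even while looking clear, so 7°C gives me no safe margin.

The inherited 40 minutes is what worries me. With His-tagged ELP[V2Y-45], concentrated in water, cold-spin losses grow with time and can reach about a third in half an hour, perhaps mainly because the sample warms. For my construct, that is a risk I need to measure.

I'll pre-chill the rotor, start with 2 minutes at 4°C and 17,000 g, and keep the pellet. I'll also spin matched aliquots for 2 and 40 minutes, take their temperatures, and compare volume-matched pellets and supernatants on a gel. That will also show whether the short run leaves more contaminants, which I can't predict.

If the samples warm, I'll improve the cooling. If both lose a similar, large share, I'll try re-extracting in cold water. Unless the long spin's pellet holds negligible product, I'll use the shortest spin that gives acceptable purity.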